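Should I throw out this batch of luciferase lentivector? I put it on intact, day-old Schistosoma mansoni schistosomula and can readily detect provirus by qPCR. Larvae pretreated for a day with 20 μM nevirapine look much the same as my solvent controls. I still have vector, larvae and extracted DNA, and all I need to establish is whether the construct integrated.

Provirus signals in intact schistosomula can stay level under antiretrovirals even when the vector has integrated. This includes nevirapine, despite its needing no activation, so keep the batch and don't count on another drug to settle things. The evidence for this is still sparse, but you can check your own case. Compare active, DNase-treated vector against the same amount heated to 65°C for two hours, and sequence vector–genome junctions. Integration is supported if heating removes the signal and the long terminal repeat's terminal CA directly meets host DNA. Otherwise, suspect leftover plasmid or unintegrated DNA.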